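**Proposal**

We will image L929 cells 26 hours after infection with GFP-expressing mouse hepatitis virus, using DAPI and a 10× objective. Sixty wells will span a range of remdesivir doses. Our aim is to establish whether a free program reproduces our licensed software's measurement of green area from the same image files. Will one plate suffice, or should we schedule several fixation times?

**Review**

Scoring by a label that injured cells can lose invites undercounting, as when requiring a phosphorylation marker on brain protein deposits misses dying cells. At 26 hours, some of your syncytia may well be attached but dark. To measure infection, you would have to find them as DAPI clusters too.

However, that loss misleads only when green area stands for infection. You are asking whether two programs agree about identical pixels, and a dark syncytium is equally dark for both.

One plate is a reasonable design. Run both programs with matching thresholds, plot each well's difference against its mean, and judge agreement against a tolerance chosen beforehand.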